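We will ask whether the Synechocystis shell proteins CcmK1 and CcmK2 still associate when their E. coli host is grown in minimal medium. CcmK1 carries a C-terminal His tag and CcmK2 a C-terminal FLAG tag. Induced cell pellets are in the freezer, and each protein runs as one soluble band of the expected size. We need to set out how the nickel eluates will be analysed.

The analysis will use the existing constructs. Tag placement needs attention when it compromises the bait or weakens the partner signal. That happens with Synechocystis CcmK3 and CcmK4, where C-terminally tagged CcmK4 appears to be proteolysed and same-end tagging underreports association. An untested pair would also call for a screen. Our proteins are CcmK1 and CcmK2, which work with both tags at the C-terminus, and both are intact here, so no recloning is needed.

We will process equal amounts of cells, capture the His-tagged protein, and run matched eluate volumes on a stained gel and an anti-FLAG blot. Cells expressing only FLAG-tagged CcmK2 will show background binding to the resin. Cells co-expressing His-tagged and FLAG-tagged CcmK1 will show the signal from efficient mixing.

We will confirm bait recovery in each lane, then score a FLAG band clearly above background as association. Any eluate lacking bait will be repeated. A positive result will be reported as co-purification from E. coli, without claiming incorporation into native shells.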